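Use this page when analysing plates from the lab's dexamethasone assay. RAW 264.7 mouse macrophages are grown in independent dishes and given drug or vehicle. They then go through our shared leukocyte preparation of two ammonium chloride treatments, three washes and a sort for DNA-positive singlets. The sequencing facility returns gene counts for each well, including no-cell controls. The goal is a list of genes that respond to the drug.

The usual approach filters wells on general quality and compares groups, and its weakness is that a leukocyte sorted with a red cell still passes. In blood preparations this is common enough to warrant a per-well globin score as a covariate. RAW 264.7 is a cultured line, however, so no red cells enter this assay, whichever buffers are used. The standard workflow is therefore appropriate.

1. Remove wells with few reads, few detected genes or a high mitochondrial fraction, because these usually represent failed sorts or damaged cells.
2. Inspect the no-cell controls, because substantial counts there indicate stray RNA or transfer between wells.
3. Normalise for library size and plot the cells by plate and dish, so that batch differences are visible before testing.
4. Sum the raw counts for each dish, because cells from one dish are not independent replicates.
5. Compare drug with vehicle in a negative binomial model, without a globin covariate. Control the false discovery rate, since thousands of genes are being tested.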